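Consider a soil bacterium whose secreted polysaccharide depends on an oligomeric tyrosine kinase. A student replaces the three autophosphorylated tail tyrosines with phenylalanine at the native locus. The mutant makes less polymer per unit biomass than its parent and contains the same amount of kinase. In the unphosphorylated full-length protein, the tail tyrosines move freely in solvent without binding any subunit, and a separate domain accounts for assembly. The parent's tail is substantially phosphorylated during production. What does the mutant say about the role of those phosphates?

The result supports the ordinary reading, which is that tail phosphorylation promotes production.

Phenylalanine is tyrosine without its hydroxyl, so the substitution removes both the phosphorylation site and any contact that the hydroxyl makes. This matters in Wzc-like kinases whose unphosphorylated tails grip a neighboring subunit. There, adding phosphate and removing the hydroxyl can each release the grip, and a supposed unphosphorylated mimic may act like the phosphorylated protein. The direction must then be established with the tail intact, using an inactive kinase, a phosphatase mutant and their combination.

In this protein, however, the unphosphorylated tyrosines bind nothing, and another domain holds the oligomer together. The substitution has no such contact to break, so phenylalanine is a reasonable stand-in for unphosphorylated tyrosine. Equal kinase abundance also excludes simple protein loss.

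The student should therefore proceed with the usual comparison. Divide polymer by biomass for each independent culture, divide the mutant mean by the parent mean, and report that ratio with its confidence interval. A ratio clearly below one indicates stimulation by tail phosphorylation under these growth conditions.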